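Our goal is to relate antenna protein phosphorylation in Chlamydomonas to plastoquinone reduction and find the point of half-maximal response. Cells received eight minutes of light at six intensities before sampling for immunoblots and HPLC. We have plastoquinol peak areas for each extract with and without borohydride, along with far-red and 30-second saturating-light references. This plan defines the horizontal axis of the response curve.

The horizontal axis will be F, the reduced fraction of total plastoquinone, calculated as the untreated plastoquinol area divided by the borohydride-treated area. Both references will be marked on it, and the spectrum, intensity and duration of each exposure will be stated.

We will not force the data onto a 0–100% scale. Brief saturation reduces roughly half of total plastoquinone, whereas minutes of moderate light can reduce about two-thirds, probably through exchange with stored plastoquinone. DBMIB agreement would show only that the rapidly accessible pool was saturated. Capping would stack different samples at 100% and could shift the fitted midpoint.

The index 100 × (F − F_ox)/(F_red − F_ox) will be secondary, with F_ox from far-red light and F_red from saturating light. We will retain values above 100% and propagate the uncertainty of both references.

The half-maximal point will be reported in units of F. Neither scale gives a literal thylakoid redox percentage, so we will not call this a threshold at the membrane. Because exchange is only inferred, any overshoot will prompt a time course that includes total plastoquinone per cell.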